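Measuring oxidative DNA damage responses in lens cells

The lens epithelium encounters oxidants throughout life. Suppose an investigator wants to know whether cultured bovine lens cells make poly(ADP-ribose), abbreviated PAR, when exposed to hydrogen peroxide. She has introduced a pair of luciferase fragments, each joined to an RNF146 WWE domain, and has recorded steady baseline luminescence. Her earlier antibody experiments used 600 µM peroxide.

Choose the peroxide dose to suit the reporter, starting near 25 µM. With a half-hour exposure, its useful range is approximately 12.5 to 50 µM. Stronger treatment depresses light production, so the antibody dose could suggest that these cells make no PAR at all. Blots need more damage because they are less sensitive, and a blank blot at low doses does not contradict the reporter.

That range was established in one human line and must be checked in bovine cells. Plate 5,000–20,000 cells per well in a 96-well plate the day before, allowing about eight replicates. Apply vehicle or a twofold series spanning 3–200 µM for 30 minutes. Exchange the medium for one with 150 µg/mL D-luciferin, and measure after four minutes.

Process a matched control bearing the binding-defective R163A WWE domain on its N-terminal fragment in parallel. Express each line's mean as a multiple of its own vehicle mean. An increase confined to the sensor indicates PAR, whereas a shared decline indicates a disturbed readout. Conduct later experiments on the ascending limb of the curve.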